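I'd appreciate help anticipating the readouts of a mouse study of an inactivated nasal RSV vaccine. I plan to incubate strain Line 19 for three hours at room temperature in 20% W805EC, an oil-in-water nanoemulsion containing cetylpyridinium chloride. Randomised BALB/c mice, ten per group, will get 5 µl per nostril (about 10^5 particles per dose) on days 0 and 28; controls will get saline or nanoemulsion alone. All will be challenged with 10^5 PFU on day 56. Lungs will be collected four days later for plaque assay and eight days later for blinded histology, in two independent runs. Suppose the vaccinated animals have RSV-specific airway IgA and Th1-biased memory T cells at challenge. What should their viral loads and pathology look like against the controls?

The nanoemulsion is both your adjuvant and your inactivating agent, so it is natural to ask whether surviving virus could be doing the immunising. That would require enough RSV to stay infectious to establish a nasal infection. RSV is a fragile enveloped virus, and three hours in 20% emulsion containing a cationic surfactant is a harsh treatment for its membrane. With only about 10^5 particles per dose, in a host that supports RSV poorly, meaningful live infection is very unlikely.

On day 4, near peak replication, both control groups should have readily measurable lung virus. Vaccinated mice should have substantially less, plausibly by one to two logs or more as a rough estimate, with some near the detection limit. Nanoemulsion alone should resemble saline, since its innate effects will have faded over four weeks.

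On day 8, controls should show peribronchial inflammation and the mucus production typical of Line 19. Vaccinated lungs should have less mucus and no eosinophilic enhancement, although some lymphocytic cuffing from the recall response may remain. Expect protection without vaccine-enhanced disease.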